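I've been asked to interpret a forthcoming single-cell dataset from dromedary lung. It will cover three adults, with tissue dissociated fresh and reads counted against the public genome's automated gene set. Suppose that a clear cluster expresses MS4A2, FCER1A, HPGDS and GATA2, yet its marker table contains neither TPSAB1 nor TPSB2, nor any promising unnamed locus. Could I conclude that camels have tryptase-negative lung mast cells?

I would be inferring the absence of a molecule from the absence of a word, in a species where few gene names have been reviewed by hand. Automated naming can give a gene a legitimate symbol from an unrelated family. Such an entry looks finished, so nobody checking the unnamed loci ever opens it.

Tryptase could then be near the top of my table while I announced a new mast cell type defined by lacking it. Horse tryptase appears to be hidden in just this way, as RET in EquCab3.0. I have no evidence that the camel annotation is wrong, and no reason to expect the same symbol if it is, but I can't draw the conclusion without looking.

I'll take the cluster's leading markers by fold change and flag those I can't explain in a mast cell. For each, I'll retrieve the reference protein and ask whether its length suits its name. Then I'll align the candidates with human tryptases. A highly homologous protein of about 275 residues, with its catalytic triad conserved and expression tracking MS4A2 and FCER1A, would argue strongly that the marker is present. If none qualifies, I'll say only that tryptase was not identified with this annotation. If one does, I'll correct the mapping and show both names in the figures.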